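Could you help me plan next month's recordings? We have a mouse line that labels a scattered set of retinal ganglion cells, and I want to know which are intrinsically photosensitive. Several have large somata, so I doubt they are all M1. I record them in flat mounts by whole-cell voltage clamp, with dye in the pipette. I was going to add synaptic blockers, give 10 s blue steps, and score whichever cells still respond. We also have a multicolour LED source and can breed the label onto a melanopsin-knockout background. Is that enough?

Yes, blockade suits your experiment. It undercounts badly when the readout is extracellular spiking, because a weak melanopsin current may never reach threshold once synaptic drive is gone. There it can miss about two thirds of putative photosensitive cells, and you would also accept cells passing a drug-free comparison of cone-matched, rod-saturating spectra.

You are recording in voltage clamp, however. You measure the current itself, so spike threshold hides nothing and you do not need that second classifier. Go ahead as follows.

1. Dark-adapt for 90 minutes. Find cells with as little excitation light as possible, and allow recovery in darkness afterwards.
2. Hold each cell near −60 mV. Record responses to 500 ms flashes, and monitor series resistance throughout.
3. Wash in 80 µM DNQX and 130 µM DL-AP4. Confirm that the fast synaptic flash responses disappear, bearing in mind that a sensitive cell may retain a slow intrinsic current.
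4. Give ten 10 s steps of 460 nm light at about 15.7 log melanopsin-effective photons/cm²/s, spaced 90 s apart. Inspect individual sweeps for rundown before averaging.
5. Measure mean current from onset until 15 s after offset against the preceding 10 s. Score a cell as positive if it shows a repeatable, slow inward current that exceeds a noise criterion chosen beforehand.
6. Image the dye fill and assign subtype from morphology, including dendritic stratification.
7. Repeat the protocol on the knockout background, where the slow current should be absent.

Report negatives as having no detectable photocurrent, because the weakest types can approach your noise floor. Labs also differ on how much spike-based screening misses. You can check that in your line by recording a few cells in cell-attached mode under blockers before breaking in, then comparing their spikes with their currents.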